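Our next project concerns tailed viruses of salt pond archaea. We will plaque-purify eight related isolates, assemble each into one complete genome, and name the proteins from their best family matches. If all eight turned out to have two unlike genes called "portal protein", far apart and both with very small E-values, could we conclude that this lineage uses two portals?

A mixed assembly would be most people's first thought, but complete genomes from separately purified isolates make that unlikely. The weak link is that the claim rests on what two reference entries are called. Similarity statistics don't assess those names, and related sequences inherit the same ones, so repetition adds no independent support.

Your eight genomes could therefore reflect a single naming error, turning a protein with another job into a novel portal. That is only a suspicion, but tailed viruses normally need just one portal gene.

In Kuttervirus, an apparent second terminase small subunit probably arises this way. The gene belongs to phrog_800, which carries that name in the September 2021 PHROG release, but it is remote from the usual terminase pair, lies among nucleotide metabolism genes, and encodes a match to deoxynucleoside kinase structures.

Compare both of your candidates with pdb70, considering hits above 80% probability and below an E-value of 1e-3, and inspect coverage. See which sits with the terminase and capsid genes. If the other's structure and neighbours agree on a different function, override its label despite the strong match. If only its position is odd, don't reject the name on that alone, and report its function as uncertain until there is better evidence.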